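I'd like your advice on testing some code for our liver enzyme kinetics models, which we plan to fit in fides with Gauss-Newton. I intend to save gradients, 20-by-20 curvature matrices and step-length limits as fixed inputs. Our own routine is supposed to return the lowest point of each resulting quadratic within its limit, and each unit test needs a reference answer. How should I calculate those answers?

Use the exact trust-region solver. It becomes a doubtful choice in multi-start biochemical fitting, where fides with Gauss-Newton or SR1 usually gets more successes per gradient evaluation from the two-dimensional gradient–Newton plane. Labs disagree on that ranking, so check it from shared starts when you come to fit. Your tests, however, require a fixed quadratic's true minimum, which may lie outside that plane.

1. For each gradient g, matrix H and radius Δ, eigendecompose H.

2. If H is positive definite and p = −H⁻¹g fits within the radius, accept it.

3. Otherwise, find λ ≥ 0 such that H + λI is positive semidefinite, (H + λI)p = −g and ‖p‖ = Δ. If the shifted matrix is singular, take the pseudoinverse solution and add a null vector to reach the boundary.

4. Verify those conditions numerically, and store gᵀp + ½pᵀHp.

Minimizers needn't be unique, so have each test assert that your routine respects the radius and matches this exact minimum value within tolerance.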